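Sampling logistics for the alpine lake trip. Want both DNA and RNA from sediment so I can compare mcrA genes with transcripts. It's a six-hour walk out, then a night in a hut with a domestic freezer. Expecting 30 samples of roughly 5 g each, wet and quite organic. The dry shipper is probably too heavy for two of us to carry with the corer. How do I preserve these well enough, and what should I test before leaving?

Leave the shipper and preserve samples at the lake in LifeGuard, about 2.5 mL per gram. RNAlater often gives poor extracts from humic sediment.

Mix each sample in immediately, since transcripts change within minutes. Duplicate 2 g portions need only 300 mL altogether. Carry them cool, freeze at the hut, travel on with frozen gel packs and store at -80 °C.

Before leaving:

1. Put similar sediment through the full journey's times and temperatures, including a thaw, alongside flash-frozen controls.
2. Co-extract with RNeasy PowerSoil Total RNA and its DNA elution kit, then compare yield, integrity and mcrA transcript-to-gene ratios.
3. Check inhibition by dilution, and DNase treatment with no-RT controls.

Trial DNA/RNA Shield as your fallback. It lyses cells, so extract the liquid too.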